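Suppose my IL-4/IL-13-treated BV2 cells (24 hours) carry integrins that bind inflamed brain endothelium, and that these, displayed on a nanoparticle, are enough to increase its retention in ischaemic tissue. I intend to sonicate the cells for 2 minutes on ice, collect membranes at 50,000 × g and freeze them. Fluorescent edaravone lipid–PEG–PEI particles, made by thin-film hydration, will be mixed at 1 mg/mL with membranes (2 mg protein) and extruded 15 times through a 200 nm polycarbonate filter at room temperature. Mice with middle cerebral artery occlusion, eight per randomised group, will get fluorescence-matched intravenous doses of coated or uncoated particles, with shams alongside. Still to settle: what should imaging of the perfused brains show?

Retention depends on the integrins reaching the particle surface in working order. Could 15 passes through the filter strip or degrade them? Integrins are anchored by transmembrane segments and travel with the bilayer as it breaks and reseals. They are also only roughly 20 nm long, a tenth of the pore diameter, and a short extrusion at room temperature is too mild to unfold them wholesale. I may lose some loosely attached proteins and leave some membrane on the filter, but abolishing targeting would take the loss of most functional integrin, which this handling is unlikely to cause.

Matching the fluorescent doses makes the groups comparable, and perfusion clears particles that are merely circulating. Uncoated particles will still enter the lesion through the damaged barrier, while coated ones can also adhere to its activated endothelium. Shams offer little of either route.

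Imaging should therefore show the strongest fluorescence in the ischaemic hemisphere of mice given coated particles, a weaker signal there with uncoated particles, and little in contralateral hemispheres or sham brains.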